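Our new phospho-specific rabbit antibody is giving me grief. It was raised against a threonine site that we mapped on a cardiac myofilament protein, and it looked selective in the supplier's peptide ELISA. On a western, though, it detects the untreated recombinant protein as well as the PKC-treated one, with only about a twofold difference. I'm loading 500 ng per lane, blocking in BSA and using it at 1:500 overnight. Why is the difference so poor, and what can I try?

Most likely the serum contains antibodies to the unphosphorylated sequence, and your heavy loading and concentrated primary exaggerate their signal.

1. Load 10 to 50 ng and try 1:2,000 to 1:10,000 for an hour, keeping exposures unsaturated.
2. Preincubate the diluted antibody with 1 to 10 µg/ml unphosphorylated peptide for an hour. If that helps, deplete the stock over immobilised unphosphorylated peptide.
3. Check phosphorylation by Phos-tag or MS, since PKC may barely modify this threonine. If occupancy is low, use more kinase, fresh lipid activators and longer incubation.
4. Run lambda phosphatase-treated protein and, if available, the alanine mutant. Signal surviving phosphatase confirms cross-reactivity, while its loss indicates existing phosphorylation, plausible from insect or mammalian expression.

If depletion fails, request another rabbit's bleed or use targeted MS.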